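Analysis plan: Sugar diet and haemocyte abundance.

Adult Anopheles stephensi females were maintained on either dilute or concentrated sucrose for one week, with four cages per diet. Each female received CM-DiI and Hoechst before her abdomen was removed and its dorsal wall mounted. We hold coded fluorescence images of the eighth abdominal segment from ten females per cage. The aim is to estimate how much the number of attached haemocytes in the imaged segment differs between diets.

The standard approach is to count on the dissected dorsal wall, which has a weakness near the thorax: cut flight muscle absorbs CM-DiI and obscures adjacent cells. Counts in the thorax or first abdominal segment therefore need to be made through the cuticle of an uncut animal. Our images are of segment 8, far from those muscles, where either preparation gives similar numbers. We will use the dissected mounts as they are.

A scorer unaware of diet will count CM-DiI-positive cells with a Hoechst-stained nucleus, applying the same anatomical boundaries to every image. Mounts in which segment 8 is torn or folded will be excluded before the codes are broken, and exclusions will be listed by diet.

Because diet was assigned to cages, we will average the counts within each cage and compare the two sets of cage means. We will report their difference with a 95% Welch confidence interval and plot the individual counts alongside. No adjustment for muscle fluorescence or additional imaging is required.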